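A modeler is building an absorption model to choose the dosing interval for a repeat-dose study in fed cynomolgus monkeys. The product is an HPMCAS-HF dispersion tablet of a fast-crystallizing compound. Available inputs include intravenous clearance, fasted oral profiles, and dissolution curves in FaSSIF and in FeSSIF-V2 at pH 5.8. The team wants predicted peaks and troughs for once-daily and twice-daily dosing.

The usual approach enters the pH 5.8 curve as the fed release rate. Its flaw is that one pH stands in for a reported range of about 5–6, across which the polymer goes from barely dissolving to dissolving well.

A dissolution curve records a race between release and crystallization in the wetted matrix. Where polymer dissolves quickly, release wins. Where it persists, crystals can form first, and later exposure to higher pH may not recover the loss. The procedure follows from this.

1. Because pH largely decides the race, prepare FeSSIF-V2 of constant composition at 5.0, 5.5, 5.8 and 6.0. Run each in triplicate, with FaSSIF as comparator and a crystalline formulation as control.
2. Crystals dissolve only up to their solubility, Cs, so measure Cs in every medium and convert concentration C to S = C/Cs. Load at least twice Cs, or success and failure will look alike.
3. Vigorous stirring can hide gelling and slow disintegration, so follow finished tablets at 75 rpm for about five hours.
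4. A fed stomach may take five hours to empty, and one can suffice for crystallization. Therefore add a separate run with gastric medium first.
5. Low S could mean either delayed release or crystallization. Distinguish them by diffraction or microscopy of the residue.
6. If S remains at about 1 or below at pH 5.0–5.5 while the control is steady across pH, flag lower AUC and Cmax and a much later, more variable Tmax, particularly when crystals appear. Absorption might then run into the next dose. Supersaturation everywhere reduces the concern.
7. This mechanism is inferred from little evidence and may not apply to other polymers or species, so S cannot be converted into a fraction absorbed. Obtain fed/fasted crossover profiles for both formulations, sampling between 8 and 24 hours and onward to 48. A delay far exceeding the control's implicates the formulation. Fit those profiles before choosing the interval.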